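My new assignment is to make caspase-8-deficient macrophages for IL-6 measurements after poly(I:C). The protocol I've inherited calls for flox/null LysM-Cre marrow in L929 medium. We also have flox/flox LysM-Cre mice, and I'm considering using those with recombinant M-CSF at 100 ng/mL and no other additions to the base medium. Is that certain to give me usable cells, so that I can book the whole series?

No. It can work without necroptosis rescue, but results vary from lab to lab, and neither the genotype nor the high M-CSF dose is a proven improvement.

I do have reason to distrust the inherited protocol, since that combination has failed to produce deficient macrophages. I could end up measuring IL-6 from cells that still have caspase-8. Perhaps a single excision removes the gene early enough to kill progenitors and leave escapers, but it might equally be the medium or construct. Adding necrostatin-1 everywhere is no safe fallback, because it dampens some IL-6 responses to TLR ligands.

I'll spend a week growing flox/flox marrow from three Cre-positive and three Cre-negative animals in both media. On day 7 I'll count live cells, run the deletion PCR and immunoblot, and read LDH before and after poly(I:C).

Persistent protein would point to escapers or weak Cre. Few cells or heavy death would send me to a Ripk3- or Mlkl-deficient background with matched controls. I'll book the series only once a medium gives good yield, good deletion and modest death.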